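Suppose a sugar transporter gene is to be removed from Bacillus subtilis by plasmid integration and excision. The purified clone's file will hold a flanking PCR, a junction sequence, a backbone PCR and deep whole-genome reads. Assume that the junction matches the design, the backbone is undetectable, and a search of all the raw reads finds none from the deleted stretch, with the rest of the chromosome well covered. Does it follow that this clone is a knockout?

Start from what generates each signal. The total number of gene copies equals the number at the native locus plus the number elsewhere, and a knockout requires both terms to be zero.

A flanking product comes from DNA between two primer sites at the native locus, so the correct junction accounts for the first term. A backbone product comes from vector DNA, so its absence does not fix the second term.

That gap matters because integration and excision in a naturally competent bacterium can leave a copy elsewhere, though the evidence is only a passing observation in one B. subtilis strain. With just those two results, the next thing to try would be PCR with both primers inside the deleted sequence.

Whole-genome reads, however, come from DNA at every location. A retained copy would contribute reads wherever it sat. Here coverage is deep, all the reads are searched, and none comes from the deleted stretch. Both terms are therefore zero, and internal PCR would answer a question already settled. Accept the clone as a knockout.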